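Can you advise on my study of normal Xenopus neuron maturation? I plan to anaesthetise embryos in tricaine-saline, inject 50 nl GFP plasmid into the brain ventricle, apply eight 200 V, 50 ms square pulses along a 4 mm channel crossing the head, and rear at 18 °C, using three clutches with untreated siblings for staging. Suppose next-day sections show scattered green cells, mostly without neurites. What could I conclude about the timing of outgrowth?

A green cell without neurites is the end of a chain: plasmid leaves the ventricle, enters a cell during the pulses, is expressed, and the GFP must then fill processes that stay within the section. Ventricular delivery mainly labels progenitors lining the cavity, so some cells will be too young to have neurites after a day at 18 °C, and sectioning will cut others off from theirs. Both effects undercount outgrowth, but the reading depends first on the cells surviving the pulses in good health.

Here, 200 V over 4 mm gives a nominal 500 V/cm. Embryonic tissue given 50 ms pulses is usually electroporated at a few tens of volts across such a gap, so this is roughly ten times the field and a hundred times the heating. Heat deposited per volume is conductivity times field squared times duration. For saline at roughly 1 S/m and 0.4 seconds in total, that is about 1,000 J/mL, enough on paper to raise the temperature by more than 200 °C. Cooling between pulses and instrument current limits would reduce this, but each pulse alone could add about 30 °C. Even tenfold diluted saline would allow substantial heating, and the field itself can irreversibly damage membranes.

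Extensive cell death, deformed heads and dead embryos are therefore likely. The cells that take up plasmid are those whose membranes were disrupted, and many will die before making GFP. The scattered green remainder would be selected survivors in injured tissue, possibly rounded or dying. Untreated siblings establish the stage but cannot show that these cells are healthy.

Nothing about the normal timing of outgrowth could be concluded, since injury is the likeliest explanation for the appearance. Start again near 20 V and titrate, comparing survival, brain morphology, cell death staining and acetylated tubulin tracts with unpulsed siblings. Then follow labelled neurons over several time points in whole mounts or live embryos.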